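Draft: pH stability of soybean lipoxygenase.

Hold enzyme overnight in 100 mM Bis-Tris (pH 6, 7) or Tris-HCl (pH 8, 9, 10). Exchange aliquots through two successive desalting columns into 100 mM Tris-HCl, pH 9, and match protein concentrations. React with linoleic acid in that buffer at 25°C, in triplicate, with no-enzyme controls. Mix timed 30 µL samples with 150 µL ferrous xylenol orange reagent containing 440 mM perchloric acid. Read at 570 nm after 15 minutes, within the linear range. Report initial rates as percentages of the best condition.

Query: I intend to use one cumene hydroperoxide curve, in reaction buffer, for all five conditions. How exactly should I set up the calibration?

Can one curve serve all five conditions? It can if every sample reaches the reagent in the same chemical background. Could Bis-Tris interfere by binding iron? That would concern me in a direct assay, but two desalting steps should leave very little. Every reaction then runs in the same Tris buffer at the same protein concentration.

Will pH 9 buffer upset the acidic reagent? Each sample brings 3 µmol of Tris into 66 µmol of acid. That is a small load, and the standards share it.

Does cumene hydroperoxide give the same colour yield as linoleate hydroperoxide? Not necessarily. But within the linear range, a constant factor cancels when I divide by the best rate. It would matter only for absolute activities, which I would label as cumene hydroperoxide equivalents.

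I see no reason for separate curves, and I am confident you can go ahead as drafted. Make a fresh 10 mM cumene hydroperoxide stock in ethanol, correcting for the purity on the bottle. Dilute it in 100 mM Tris-HCl, pH 9, to give 0, 10, 20, 40, 60, 80 and 100 µM. Keep ethanol equal throughout, and include linoleic acid and any solubiliser at their reaction concentrations, without enzyme.

Mix 30 µL of each standard with 150 µL of the same reagent batch used for the samples, in triplicate. Read at 570 nm after 15 minutes at the same temperature. Subtract the zero standard and fit absorbance against the concentration in the 30 µL, keeping only the linear portion. Since samples are diluted identically, no sixfold correction is needed. Run this curve on each assay day.

Convert the timed readings to concentrations, fit the initial slopes, and subtract the matching no-enzyme slope. Then express each rate as a percentage of the highest mean.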